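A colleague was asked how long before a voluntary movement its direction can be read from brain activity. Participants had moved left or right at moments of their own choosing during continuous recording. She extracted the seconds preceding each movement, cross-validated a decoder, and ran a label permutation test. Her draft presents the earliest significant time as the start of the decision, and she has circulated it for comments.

The draft's conclusion does not follow. Selecting epochs that end in movement can make slow, nonpredictive fluctuations separable far in advance, with their relaxation time setting the lead. Permutation leaves this undetected.

She should sample past-only windows regularly throughout the waits, label them left, right or nothing within each horizon, and retain natural frequencies. Prediction requires better held-out log loss than a signal-free model, with direction scored separately from timing. Any aligned curve should be compared with simulations having matching dynamics and movements released by an independent, rate-matched random gate.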